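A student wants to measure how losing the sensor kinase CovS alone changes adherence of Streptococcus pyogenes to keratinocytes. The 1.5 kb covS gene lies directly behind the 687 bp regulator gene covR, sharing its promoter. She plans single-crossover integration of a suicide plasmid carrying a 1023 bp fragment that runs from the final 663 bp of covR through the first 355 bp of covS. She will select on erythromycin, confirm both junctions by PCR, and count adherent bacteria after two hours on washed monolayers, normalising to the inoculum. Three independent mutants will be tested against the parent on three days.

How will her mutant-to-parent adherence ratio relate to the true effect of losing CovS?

It helps to write out the chromosome after integration, because her fragment is not internal to covS. You get the native promoter, a complete covR, the first 355 bp of covS, the plasmid backbone, a covR copy missing its first 24 bp, and finally a complete covS. CovR is therefore still made from its own promoter, and the second covR copy lacks its normal translation start. The covS stub encodes only about 118 residues, with no kinase domain.

The main risk is that complete downstream covS, which keeps its ribosome binding site. The fragment contains no operon promoter, so this copy is now separated from its normal source of transcription by several kilobases of vector. It should be largely silent unless transcription runs through the backbone or out of the resistance cassette. That depends on orientation and terminators, and it could matter because even a modest amount of a sensor enzyme can restore some regulation. Junction PCR would look correct either way.

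The duplication also allows the plasmid to excise and restore the parent. However, revertants would need to form a sizeable share of the inoculum, which is unlikely after growth on erythromycin and only two hours without it. She should wash the drug out before the assay.

I would expect the design to give a functional CovS loss with CovR retained, so her ratio should approximate the true effect. That ratio is probably below one, since derepressed capsule tends to hinder adherence, although this varies by strain. The silence of the remaining covS does need a test, because any appreciable expression would pull the ratio towards one in all three mutants alike. She should run RT-qPCR on covS beyond base 355 and check that covR is still expressed. If substantial covS transcript remains, she should use an in-frame deletion.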